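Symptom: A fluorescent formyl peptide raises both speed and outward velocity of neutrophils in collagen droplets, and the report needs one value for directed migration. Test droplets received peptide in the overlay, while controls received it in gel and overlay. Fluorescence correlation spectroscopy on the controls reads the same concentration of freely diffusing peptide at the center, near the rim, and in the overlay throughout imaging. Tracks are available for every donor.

Go ahead and subtract the control. That calculation can understate chemotaxis when equal dosing leaves less free attractant inside the gel, perhaps through adsorption, so that control cells also climb a gradient. Your readings show that unbound peptide is level across the control throughout the recording, which removes this concern.

For each donor, take mean outward velocity in test droplets minus that in controls, using the same time window and frame interval. Report the average of these differences, with its confidence interval across donors, as directed migration.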